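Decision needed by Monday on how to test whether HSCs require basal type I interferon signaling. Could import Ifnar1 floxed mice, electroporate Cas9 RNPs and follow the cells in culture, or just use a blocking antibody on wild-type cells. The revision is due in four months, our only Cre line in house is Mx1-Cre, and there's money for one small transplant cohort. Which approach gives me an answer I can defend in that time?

I'd use Cas9 RNPs, put the edited cells into your one transplant cohort, and run the antibody in culture as independent support. Culture alone can't establish HSC function. The floxed mice won't be imported and bred in time, and Mx1-Cre is induced through the very interferon pathway you're testing.

1. Order reagents and recipients on Monday. Spend two weeks testing three synthetic, chemically modified Ifnar1 guides, avoiding in vitro transcribed guides because they induce interferon. Aim for over 80% disruption, confirmed by loss of IFN-induced pSTAT1 or Sca-1 upregulation.
2. In week three, edit HSCs with the best two guides separately, alongside a Rosa26 cutting control. Keep culture brief, in PVA medium with 10 ng/ml SCF and 100 ng/ml TPO, and save cells to measure input editing.
3. By week four, transplant the progeny of about 500 HSCs with 200,000 congenic competitor marrow cells per irradiated recipient, ideally six mice per group. If you can afford only two groups, use the best guide and test the second in culture.
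4. Bleed at 4, 8 and 12 weeks, then measure marrow HSC chimerism and knockout allele frequency in sorted donor cells. Depletion of frameshift alleles relative to input gives you a comparison within each mouse.
5. Meanwhile, culture wild-type HSCs with MAR1-5A3 or isotype at 10 µg/ml, and count absolute HSC numbers on day 7. Use PVA here too. Albumin-containing media such as SFEM can hide a dependence on basal interferon signaling, possibly because differentiating cells release cytokines that substitute for it, so a negative there would be hard to defend even at a higher dose. Check that blockade and knockout both lower Ifit1, Isg15 and Irf7, which shows there was a basal signal to remove.

Twelve weeks falls short of the usual sixteen, so ask the editor now for an extra month. Irradiation also causes inflammation, so word your claim around repopulation. The effect may be small, since germline knockouts have broadly normal blood production.

If the reviewer specifically means steady state, give wild-type mice MAR1-5A3 for two to three weeks and transplant their marrow instead, accepting that this won't show a cell-intrinsic requirement. If editing disappoints, purchased germline Ifnar1 knockout donors need no breeding and are your best fallback.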